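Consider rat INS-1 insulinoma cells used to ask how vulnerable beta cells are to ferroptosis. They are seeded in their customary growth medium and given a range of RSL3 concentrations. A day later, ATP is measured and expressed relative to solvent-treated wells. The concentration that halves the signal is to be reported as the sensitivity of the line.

Titrate RSL3 with and without the medium's β-mercaptoethanol, washing first and matching the drug diluents. The signal tracks survivors, and survival depends on cellular defenses plus protection from the medium. Solvent wells face no RSL3, so dividing by them cannot cancel that protection. Nor does inhibiting GPX4 downstream of cysteine exclude it, since this thiol can protect motor neurons even with antioxidant-free B27. Sensitivity should therefore come from the curve without it, provided those controls remain healthy. Because laboratories report conflicting outcomes, measure the effect yourself as EC50 with thiol / EC50 without.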